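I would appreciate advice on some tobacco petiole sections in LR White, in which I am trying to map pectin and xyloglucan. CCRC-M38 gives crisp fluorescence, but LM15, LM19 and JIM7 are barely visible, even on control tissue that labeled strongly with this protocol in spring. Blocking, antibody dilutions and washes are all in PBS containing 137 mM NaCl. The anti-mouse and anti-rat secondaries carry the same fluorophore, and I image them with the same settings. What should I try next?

Faint LM and JIM labeling beside good CCRC labeling can arise when the whole panel is processed in a CCRC buffer containing 500 mM NaCl. Your PBS has only 137 mM and has worked with these antibodies before, so that cause does not apply. Keep the buffer and troubleshoot the reagents in the usual way.

Start with the anti-rat secondary, which all three weak antibodies share. The mouse antibody CCRC-M38 uses the other secondary, and its signal shows that the microscope detects the fluorophore.

1. Confirm the secondary's target species, dilution and storage history, and check that it recognises the immunoglobulin classes of your primaries.
2. Label adjacent sections of control tissue with the current secondary and with a fresh or proven one, keeping the primary, timing and exposure constant.
3. Include a no-primary section for each secondary.

If the replacement restores specific signal, relabel the petioles with it. If both fail, try fresh primary aliquots and verify their dilutions. Interpret the petioles once the control tissue is bright again.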